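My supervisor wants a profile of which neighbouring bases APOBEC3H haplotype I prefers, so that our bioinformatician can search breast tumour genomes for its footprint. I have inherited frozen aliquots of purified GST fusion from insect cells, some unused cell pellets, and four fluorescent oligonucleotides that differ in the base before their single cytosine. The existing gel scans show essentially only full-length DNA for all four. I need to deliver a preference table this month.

I cannot rank substrates without product, and I cannot read these scans as showing an inactive enzyme. The aliquots were eluted from glutathione resin, which can strip this fusion of all detectable activity. Nobody knows why, so a quicker elution or added RNase may not help. The table has to come from protein that is still on freshly washed beads.

I will start from the pellets and book capture and assay for the same day, since resin stored at 4°C loses activity too. I also need an E56A catalytic mutant preparation.

After binding, I will wash in cold PBS with 250 mM NaCl, first including 1% Triton X-100 and then leaving it out. The resin becomes a 50% slurry in 100 mM Tris pH 7.5, 100 mM NaCl, 10% glycerol, 1 µM ZnCl₂ and 5 mM DTT.

Uneven bead delivery could masquerade as preference, so I will remix before every 18 µL aliquot and use a wide-bore tip. Each tube immediately gets 2 µL of one oligonucleotide at 1 µM, giving 100 nM. I will try two hours at 37°C with enough mixing to prevent settling. Then I will pellet the beads and put the supernatants through uracil DNA glycosylase, alkali and a denaturing gel.

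For each substrate, my number is product/(product + remaining substrate), from background-subtracted bands. I will trust it only if the mutant and no-glycosylase lanes lack product, and a uracil-containing oligonucleotide exposed to beads is recovered and cut. Weak bands would call for more or fresher beads and a parallel RNase A reaction, as RNA can inhibit this enzyme.

The evidence for loss on elution is thin, so I will also elute some of this batch and compare equal protein amounts. Our bioinformatician will get approximate preferences. If kinetic constants are needed later, I will try Strep-tagged protein from human cells, which can stay active after desthiobiotin elution.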